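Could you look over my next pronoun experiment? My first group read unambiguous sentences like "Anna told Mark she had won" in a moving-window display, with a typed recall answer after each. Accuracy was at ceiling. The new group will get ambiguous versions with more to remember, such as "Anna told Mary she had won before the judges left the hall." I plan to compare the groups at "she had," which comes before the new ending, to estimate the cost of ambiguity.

Give the unambiguous sentences the same endings, and collect both conditions afresh with random assignment. Compare "she had" only between versions of equal total length.

In this display, a longer sentence can make even its early, untouched words about a quarter faster to read, although there is more to recall. Your planned comparison could therefore make ambiguity look free or even helpful. That size is only a starting estimate. To check it, randomize some additional readers to your original short items and compare them with those reading the long unambiguous ones.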